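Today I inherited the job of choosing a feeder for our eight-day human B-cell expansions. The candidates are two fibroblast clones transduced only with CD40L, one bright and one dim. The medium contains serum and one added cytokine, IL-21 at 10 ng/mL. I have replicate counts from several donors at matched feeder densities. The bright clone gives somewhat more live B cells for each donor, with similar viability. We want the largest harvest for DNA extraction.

Is there any reason to distrust the apparent winner? High CD40L becomes a liability when IL-4 is present alongside IL-21, whether it comes from a bottle or from feeders engineered to secrete it. Under those conditions, a dimmer clone can give better early survival and expansion.

Our only added cytokine is IL-21, and neither clone carries an IL-4 construct. That concern does not apply, and the similar viability is what I would expect. I can compare the feeders in the ordinary way.

I will average the replicate wells for each donor and clone, calculate each donor's log ratio of bright to dim live counts, and report the back-transformed mean with its confidence interval. Donors are the independent units. The densities already match, and the counts come from our intended harvest day.

Since the bright clone leads consistently, I will use it and keep the medium as it is. To plan the extraction, I will divide the number of cells required by our observed fold expansion and allow a margin for slower-growing donors.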